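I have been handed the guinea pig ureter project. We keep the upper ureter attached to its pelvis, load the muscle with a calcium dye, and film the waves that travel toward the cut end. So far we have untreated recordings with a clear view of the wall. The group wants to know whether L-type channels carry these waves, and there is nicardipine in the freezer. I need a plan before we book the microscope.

Above all, I must split the preparations among nicardipine, isradipine, the selective T-type blocker TTA-A2, and time-matched vehicle, and cover a range of concentrations. Otherwise my choice of bottle could decide the answer. In mouse renal pelvis, 1 µM isradipine can erase visible waves, while equal nicardipine spares their frequency and reach. Survival might reflect Cav1.3, which is harder to block with dihydropyridines than Cav1.2. Disappearance might involve isradipine's action on T-type channels. Neither explanation has been tested directly, and guinea pig ureter may differ, so I need my own comparison.

I will pilot three animals per group and size the rest from the variance. Doses will rise tenfold from 1 nM to 10 µM, with a ten-minute wait and a five-minute recording at each. Single-dose movies will get ten minutes of baseline and twenty at 1 µM.

I need frequency and amplitude at the proximal and distal ends separately, since waves can fade without any drug. A line along the tissue will give me a space-time map. Each wave, including those that stop early, scores 100 × its distance / the longest distance in that recording, and I will compare animal averages. I will also track the wall, which may keep moving after the signal vanishes.

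If both dihydropyridines suppress waves below 1 µM, I have support for L-type dependence. If only isradipine does, I will write "isradipine-sensitive waves" and list Cav1.3 block, T-type block, or both. An effect of TTA-A2 would support a T-type contribution without revealing isradipine's target.

Surviving waves will not let me exclude L-type channels, even if the response to 60 mM KCl is gone, because depolarisation strengthens the block. Naming a subtype would take cell-specific deletion or drug-insensitive channel mutants, and my muscle signal cannot tell me which cells the drugs act on.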